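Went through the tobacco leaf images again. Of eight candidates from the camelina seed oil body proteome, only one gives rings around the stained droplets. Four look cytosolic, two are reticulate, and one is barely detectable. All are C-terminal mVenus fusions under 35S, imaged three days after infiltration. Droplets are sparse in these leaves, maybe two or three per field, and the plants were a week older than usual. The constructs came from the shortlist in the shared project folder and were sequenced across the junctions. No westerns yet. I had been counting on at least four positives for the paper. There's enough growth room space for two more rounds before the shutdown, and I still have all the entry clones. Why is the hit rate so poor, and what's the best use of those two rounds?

My best bet is that most of the shortlist are contaminants, though your assay could also be hiding real positives. Seed oil body preps carry plenty of storage, ER and cytosolic proteins, and a list ranked by presence or abundance will be full of them. Check how the shared shortlist was made, then rerank by enrichment over total seed extract, seeing where oleosins and caleosins fall and whether the Arabidopsis orthologues appear in published droplet proteomes.

The next problem is having so few droplets. Real droplet proteins can sit in the ER or cytosol when overexpressed with little surface to bind, so the two reticulate candidates especially deserve another try. Co-infiltrate DGAT1, with WRI1 if available, or use LEC2 for a more seed-like setting. The tag could also be blocking targeting or being cleaved off. Run an anti-GFP western now, on leftover leaf if you have any, since free mVenus at about 27 kDa would explain a cytosolic signal.

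Before round one, recombine the entry clones into an N-terminal vector, checking for stop codons, and start cloning four to six of the best enriched new candidates. Then test both orientations with droplet induction and p19 in four to five week old plants, using your positive and free mVenus as controls. Image on days two to four, and freeze discs for westerns. Monodansylpentane is a good stain here because it stays clear of mVenus.

Use round two to repeat the hits on independent plants, with an ER marker and counts of ringed droplets, and to test any late clones. Sow those plants in time to be the right age. Drop anything that is full length but stays cytosolic in both orientations among plentiful droplets.

Four positives are possible, but more likely with new candidates included. If you fall short, tobacco pollen tubes are rich in droplets and need little space, provided you have flowering plants, a pollen promoter and a gene gun.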